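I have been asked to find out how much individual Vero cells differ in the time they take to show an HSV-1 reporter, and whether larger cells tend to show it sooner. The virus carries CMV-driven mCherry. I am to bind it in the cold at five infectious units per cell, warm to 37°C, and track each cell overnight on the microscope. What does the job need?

My first thought is that cold binding won't make these cells light up together. Onsets at 37°C are scattered across upwards of three hours. That causes trouble when someone pools cells at short intervals and treats each pool as one stage. If I needed a sharp start from this reporter in Vero cells, I'd warm to 39°C, the more useful change, and go up to twenty units per cell.

But I'm pooling nothing. Every cell gets its own onset time, and the differences between those times are what I've been asked to measure. Squeezing them together could hide the very relationship with size that we're looking for.

So I'll bind for an hour at 4°C, warm promptly, and take frames every ten minutes. I'll record each cell's starting area and when it crosses a fixed fluorescence threshold, noting any that never do. Then I'll plot the distribution of detection times and their relation to area. I'm keeping the dose at five and the stage at 37°C.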